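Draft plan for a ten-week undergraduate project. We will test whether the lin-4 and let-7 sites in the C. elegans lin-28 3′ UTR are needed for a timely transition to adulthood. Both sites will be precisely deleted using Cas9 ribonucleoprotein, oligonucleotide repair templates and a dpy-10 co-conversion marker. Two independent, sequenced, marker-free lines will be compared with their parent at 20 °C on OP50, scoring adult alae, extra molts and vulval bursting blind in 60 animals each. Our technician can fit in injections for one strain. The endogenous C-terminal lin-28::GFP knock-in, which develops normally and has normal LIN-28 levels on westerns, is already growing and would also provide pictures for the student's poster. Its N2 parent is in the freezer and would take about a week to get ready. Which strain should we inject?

The knock-in is attractive because it saves you a week and would show directly whether LIN-28 persists once the sites are gone. The tag should not complicate the editing much, and comparing each line with its own parent takes care of background differences. What I need to decide is whether tagged and untagged protein would respond equally to losing repression.

Too little LIN-28 activity makes development precocious, while too much, too late, makes it retarded. Between those lies a fairly forgiving range, and since loss of lin-28 is recessive, even one working copy is enough. Normal development therefore tells you that the fusion clears the lower threshold. Your experiment asks whether it can cross the upper one in older larvae, where a modest loss of activity could decide whether you see gapped alae and extra molts or nothing at all.

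The westerns argue against the tag reducing abundance, but they do not measure activity per molecule. The parental comparison does not help here either, because a slightly weakened fusion would look normal in the parent and still soften the deletion phenotype. Both independent lines would share the problem. I have no evidence that this fusion is impaired, but the risk would make a weak or negative result hard to interpret, even with persistent fluorescence, and you have only one strain's worth of injections.

Against that, the delay is affordable. Assuming three to four weeks to obtain sequenced, marker-free homozygotes and two for scoring, the thaw brings you to six or seven of your ten weeks, and it may overlap with ordering reagents. None of your scored phenotypes needs GFP, and pictures of alae and vulvae will serve the poster.

Thaw N2 now and inject that. I am fairly confident it is the better choice, even though the tagged strain might well have worked.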